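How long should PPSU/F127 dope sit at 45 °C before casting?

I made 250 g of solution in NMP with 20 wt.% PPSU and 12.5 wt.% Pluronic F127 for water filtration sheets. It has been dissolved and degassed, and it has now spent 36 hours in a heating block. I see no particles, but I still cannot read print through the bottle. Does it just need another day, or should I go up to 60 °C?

Neither will work, because your mixture separates with heat and remains two-phase from 20 °C up to NMP's boiling point. Cool the bottle, gently remix, and leave it capped at about −16 °C, even if it gels. The required time is unsettled, so try overnight and go longer if haze survives. Let it reach 20–25 °C on the bench before opening. Chilling makes it homogeneous, and it separates again only slowly, giving you a temporarily clear dope. Cast promptly on room-temperature glass, and keep it out of that heating block.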